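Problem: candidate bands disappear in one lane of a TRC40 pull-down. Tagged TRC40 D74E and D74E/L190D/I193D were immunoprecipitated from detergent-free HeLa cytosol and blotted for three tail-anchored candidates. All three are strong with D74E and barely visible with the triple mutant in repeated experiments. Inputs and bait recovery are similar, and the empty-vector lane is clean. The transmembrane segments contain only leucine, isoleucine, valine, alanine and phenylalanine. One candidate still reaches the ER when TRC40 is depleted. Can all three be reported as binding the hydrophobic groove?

Yes. This is the expected pattern for ordinary groove binding.

The comparison needs more care when a candidate has a histidine near the middle of its transmembrane segment. L190D/I193D can retain or even enrich such proteins, including golgin-84, possibly because the aspartates form an accommodating negative patch. Treating that mutant as a dead groove could then exclude a real client, and you would need the opposite-charge mutant, D74E/L190K/I193K, to interpret the retained band.

These three segments are entirely hydrophobic and contain no histidine, and none of the candidates is retained. There is nothing for the extra mutant to resolve, so proceed as usual.

Divide each candidate's signal by the bait signal in the same lane, subtracting background first. Express the triple-mutant value relative to D74E, and report the consistent loss as support for groove-dependent binding.

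Include the candidate that reaches the ER after depletion. A protein can bind the groove and also have a backup route, as Sec61β does. Limit the claim to binding, because co-purification alone does not prove a targeting intermediate.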